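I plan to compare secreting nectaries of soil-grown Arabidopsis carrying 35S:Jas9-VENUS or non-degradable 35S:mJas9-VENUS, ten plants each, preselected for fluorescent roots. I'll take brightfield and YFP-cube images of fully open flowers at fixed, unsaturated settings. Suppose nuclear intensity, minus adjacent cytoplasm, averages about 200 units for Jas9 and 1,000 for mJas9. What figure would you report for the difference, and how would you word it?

I'd report that the Jas9 signal is about 80% lower, or one fifth of the control. My wording would be: "In secreting nectaries of fully open flowers, background-subtracted nuclear fluorescence was about 80% lower in Jas9-VENUS than in mJas9-VENUS plants (about 200 versus 1,000 arbitrary units; ten plants per line), consistent with jasmonate-dependent degradation of the sensor."

The arithmetic is fair because the settings are fixed, nothing is saturated, and subtracting adjacent cytoplasm removes most of the diffuse autofluorescence. I'd average the nuclei within each plant and calculate a confidence interval from the plant means.

What I'd hesitate over is saying that 80% of the sensor was degraded. That would require both lines to make it at the same rate in nectaries, and separate 35S insertions can differ severalfold in expression. Selecting fluorescent roots excludes fully silenced plants, but it doesn't match their floral expression. So I'd keep the figure as a measured difference between the lines. I wouldn't convert it to a fold change in jasmonate either, since the sensor isn't calibrated here.

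If you want to attribute the gap to jasmonate, the useful addition is a comparison within each line, such as nectaries before and during secretion. A fall in Jas9 while mJas9 holds steady would support that stronger claim.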